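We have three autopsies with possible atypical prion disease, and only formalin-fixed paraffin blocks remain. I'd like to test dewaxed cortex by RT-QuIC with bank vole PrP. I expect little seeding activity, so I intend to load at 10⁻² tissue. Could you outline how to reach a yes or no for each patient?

What stands out is the heavy load of embedded tissue. With truncated hamster PrP, some negative human samples can react alongside cases at 10⁻² to 10⁻³. Bank vole substrate needs its own check.

Rule out carry-over first by defacing and sampling each block with separate new blades, and recut anything suspect. Next, titrate positives, including weak ones, against dozens of matched negatives. Your first candidate is 10⁻⁴, though it can lose weak cases. Use 10⁻² for these patients if it validates with flat negatives, and otherwise use the best-separating dilution.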